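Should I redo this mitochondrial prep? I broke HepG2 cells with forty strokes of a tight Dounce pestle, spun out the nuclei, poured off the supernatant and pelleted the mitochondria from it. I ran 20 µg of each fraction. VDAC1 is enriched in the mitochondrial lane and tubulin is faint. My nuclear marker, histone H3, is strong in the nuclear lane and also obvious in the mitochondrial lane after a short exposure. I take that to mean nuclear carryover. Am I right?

Yes, and you should clean up the preparation before using it.

A nuclear marker can raise a false alarm when the protein itself also lives in mitochondria. That happens with the transcription factors c-Jun and Jun-D in some human cells, HepG2 included, so a band from either would have left your question open. But you probed for histone H3, a structural component of nuclear chromatin. An obvious H3 band in the mitochondrial lane means what you think it means. Good VDAC1 and tubulin signals do not offset it, because neither reports on nuclei.

Use fewer strokes next time, since ruptured nuclei release material that a slow spin clears poorly. Spin at about 720 × g for 7 minutes, and pipette off only the upper 70% of the supernatant instead of pouring. Repeat that spin if needed, then collect mitochondria at 10,000 × g for 12 minutes.

Run the same blot again. You can proceed once H3 stays strong in the nuclear lane but is at most barely visible in the mitochondrial lane on a long exposure.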